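Glance at a row of Arabidopsis infected with Verticillium, and you might call the least stunted families resistant. They can actually be the most colonised. Development time is probably responsible, since slow families tend to lose more height while harbouring less fungus.

Now take dopamine transporter brain scans. Fitting a small head to a standard template leaves the target structure oversized, so averaging a fixed number of its brightest voxels samples just the core. Binding reads high, and disease can hide. Both measures answer to a second quantity that varies between subjects.

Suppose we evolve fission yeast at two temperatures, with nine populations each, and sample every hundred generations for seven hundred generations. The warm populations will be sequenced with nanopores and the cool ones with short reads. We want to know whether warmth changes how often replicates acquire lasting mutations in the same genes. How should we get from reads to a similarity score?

Ask what else separates these groups and could enter the answer, because any such quantity can pass for the effect we want. For head size or growth schedule, substitute the supply of stray calls. Jaccard similarity divides shared genes by all genes hit in either population. Ten genes each, six shared, gives 6/14. Add three private strays each, and it falls to 6/20. Whichever instrument produces more will make its temperature seem less parallel.

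So calculate the comparison twice, because mutations detected at a single time point can manufacture the difference. First include them. Then require two detections of the same mutation in the same population before listing its gene. A frequency floor or chance correction won't do this job. Base your conclusion on the second version, and sequence some samples both ways, since systematic instrument errors can recur and survive the filter.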